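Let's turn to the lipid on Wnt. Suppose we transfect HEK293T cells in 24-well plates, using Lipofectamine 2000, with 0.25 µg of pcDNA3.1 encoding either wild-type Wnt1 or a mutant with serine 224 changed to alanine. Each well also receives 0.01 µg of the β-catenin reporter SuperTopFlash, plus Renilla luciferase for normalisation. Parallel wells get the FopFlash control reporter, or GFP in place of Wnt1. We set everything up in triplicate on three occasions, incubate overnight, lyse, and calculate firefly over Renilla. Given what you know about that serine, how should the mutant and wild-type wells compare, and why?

Serine 224 of Wnt1 is the conserved residue, equivalent to serine 209 of Wnt3a, to which Porcupine attaches palmitoleate in the endoplasmic reticulum. Alanine has no hydroxyl, so it can't form that ester. I can see two consequences. The lipid is needed for efficient binding to Wntless, which carries Wnt to the cell surface, and it also sits in a groove of Frizzled's cysteine-rich domain, forming a major part of the receptor contact.

Could overexpression rescue the mutant, given that the producing cells also carry the reporter? Short-range signalling is forgiving of poor secretion, and some unacylated Wnts retain activity when overexpressed. But Wnt1 would still have to overcome both defective delivery and weak receptor binding, so I'd expect a small residual signal at most.

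I also wonder whether the mutant might simply accumulate to a different level, which Renilla wouldn't reveal. To account for a nearly complete loss of signal, it would have to be many times scarcer than wild type. Both constructs share a vector and promoter, and unacylated Wnts are generally made well and retained in the cell, so that seems unlikely. A lysate blot would confirm it. Less protein in the medium would be an expected consequence of losing the lipid.

I therefore expect wild-type Wnt1 to stabilise β-catenin and raise normalised SuperTopFlash strongly, roughly tens of times or more above GFP, while S224A stays at or near the GFP baseline. FopFlash should remain low and similar across conditions because its TCF sites are mutated. That result would show that Wnt1 needs this acylation site for β-catenin signalling, although the reporter alone won't divide the loss between secretion and receptor binding.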